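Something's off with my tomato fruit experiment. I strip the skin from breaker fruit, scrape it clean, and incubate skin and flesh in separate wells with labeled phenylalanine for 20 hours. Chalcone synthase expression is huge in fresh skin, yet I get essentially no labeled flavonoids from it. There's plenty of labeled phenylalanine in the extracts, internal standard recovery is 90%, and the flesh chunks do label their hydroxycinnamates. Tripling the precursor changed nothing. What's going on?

My best bet is that the skin stops working once isolated, so label first and peel only at harvest. The epidermal cells form a very thin layer under the cuticle, so after scraping you can end up incubating mostly cuticle and broken cells. Even surviving cells may release or break down their product. High chalcone synthase expression shows what the skin was doing at harvest, and labeled phenylalanine can soak into dead tissue. Good recovery and no response to extra precursor fit this, while the flesh chunks have intact cells inside.

Test it by comparing unlabeled flavonoids in fresh and incubated skin. A large drop means you can't trust the negative result, though flavonoids held in the cuticle can outlast the cells. Stain scraped and unscraped skin with fluorescein diacetate, fresh and after incubation, with boiled skin as a negative control for autofluorescence. Also check your existing skin data for labeled hydroxycinnamates. If those are missing too, the tissue is probably dead or inactive. If they are well labeled, some cells are alive and the problem lies further along.

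For the next attempt, cut discs with 1 to 2 mm of flesh still attached. Set them cut side down on filter paper wetted with 0.5 to 1 mM tracer in MES at pH 5.8, with about 0.2 M mannitol, keeping the skin in air and light. Sample at 4, 8 and 20 hours, peeling and freezing immediately. Measure labeled precursor and product in both layers, since skin that labels first without receiving more precursor is probably the source. Run flesh-only discs alongside to preserve your comparison.

If the skin proves viable and keeps its flavonoids, the next suspect is that excision or submersion shuts down the flavonoid branch. Measure chalcone synthase transcript after 4 and 20 hours, and use shorter, lit incubations if it collapses. The other possibility is that you're missing the product. Naringenin chalcone readily cyclizes to naringenin, and some becomes trapped in the cuticle, which a spiked standard won't reveal. Look for labeled forms of both in finely ground skin extracted with warm methanol, and check absolute labeled peak areas, since a large unlabeled pool can make enrichment look negligible.

If discs also fail, inject a few microliters of tracer just beneath the skin of intact breaker fruit, and dissect those patches a day later.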